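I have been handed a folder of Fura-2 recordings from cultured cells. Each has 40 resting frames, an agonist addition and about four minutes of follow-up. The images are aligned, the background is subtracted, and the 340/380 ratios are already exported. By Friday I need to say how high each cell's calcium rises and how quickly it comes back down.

Can I just subtract each resting value? The two signals may fade at different rates, leaving a sliding ratio that would distort both answers. I'll fit D(t) = a·exp(−bt) to the field-averaged ratio over those 40 resting frames, letting b take either sign. The last frames stay out, because calcium may still be raised there and I would erase real response. Then I'll extend D to the end and multiply every cell's ratio by D(0)/D(t). If nonresponders stay flat throughout, I can subtract baselines and measure peaks and recovery.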